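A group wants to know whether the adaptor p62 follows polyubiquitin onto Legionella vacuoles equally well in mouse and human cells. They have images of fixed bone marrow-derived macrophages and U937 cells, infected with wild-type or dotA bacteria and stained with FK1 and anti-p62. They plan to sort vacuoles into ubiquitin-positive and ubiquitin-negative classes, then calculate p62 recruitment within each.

FK1 stains cytosolic as well as vacuolar polyubiquitin. A ring therefore appears only when its excess brightness exceeds the surrounding variation:

Contrast = (rim mean − adjacent cytosol mean) / cytosol standard deviation.

It follows that bright cytosol can push coated vacuoles into the negative class. Usually both cell types are scorable intact, with roughly 55–80% of wild-type vacuoles positive. Labs disagree about masking in U937, so check that wild type clearly separates from dotA in each host. If so, classify these images. If cytosol obscures wild-type rings, stain vacuoles from both hosts' postnuclear supernatants instead.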